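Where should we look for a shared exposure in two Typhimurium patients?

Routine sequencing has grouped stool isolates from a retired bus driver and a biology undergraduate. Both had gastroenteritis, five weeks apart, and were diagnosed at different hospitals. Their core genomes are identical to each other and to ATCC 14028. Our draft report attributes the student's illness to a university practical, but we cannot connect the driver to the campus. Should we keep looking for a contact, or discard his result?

Retain both patients as provisional cases and investigate each source separately. The ATCC 14028 lineage occurs in food, animals and water as well as in freezers, and identical core genomes appear in unrelated settings. Your match does not establish a classroom infection, a false positive or a link between these people.

1. For each patient, list three possibilities: specimen contamination or mix-up, infection from a laboratory, and infection from food, animals or the environment.

2. Establish who handled the strain, since this may change your assessment most. Ask both hospitals and the sequencing centre what controls they use and on which days. Do not assume, as British and Irish laboratories, for example, often use serovar Nottingham. Contamination is unlikely without the matching strain, and more credible after simultaneous manual work. Ask the university what the class actually cultured.

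3. Compare complete assemblies with the reference and the wider cluster, after excluding stray DNA and sequencing controls. Engineered markers or transposons indicate a laboratory origin. Additional natural plasmids or prophages lean towards time outside, but only about one field genome in ten has them. Having neither is usual and uninformative.

4. Check when, where and from what the other cluster members were isolated, confirming key details with submitters. Independent recoveries by laboratories that do not use the strain support circulation.

5. Interview both patients about meals, animals, laboratory work, practical classes, household contacts and transport of biological waste. If the driver has no laboratory connection, that is no reason to doubt his infection.

6. Reculture the original stools or, preferably, have fresh ones tested independently. Resequencing the isolates would simply reproduce any earlier contamination.

Until then, amend the draft to say that both isolates belong to a lineage found in laboratory stocks and in real infections, with sources unresolved. Withdraw a case only on independent evidence of contamination.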